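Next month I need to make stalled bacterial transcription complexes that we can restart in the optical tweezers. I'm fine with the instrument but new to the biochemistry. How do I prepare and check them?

I'd stall E. coli polymerase by leaving out one nucleotide, and prove that it restarts in a tube before using the tweezers.

1. Get biotin-tagged holoenzyme and a template with a strong promoter. The standard T7 A1 construct stalls at position 20 without UTP. Put digoxigenin upstream for assisting force or downstream for opposing force.
2. Incubate 10 nM DNA with 20 nM enzyme for ten minutes at 37°C in 20 mM Tris pH 8, 50 mM KCl, 10 mM magnesium chloride, 1 mM DTT and 0.1 mg/ml BSA.
3. Add 100 µM of the matching initiating dinucleotide and 5 to 10 µM each of ATP, GTP and CTP for five minutes. Use high-purity stocks, since trace UTP causes readthrough.
4. Add 50 µg/ml heparin to trap free enzyme, remove nucleotides on a spin column and keep on ice for that day.
5. Check a radiolabelled batch on a 20% urea gel. You want one dominant band that mostly chases to longer RNA with 1 mM of all four NTPs.
6. Bind to streptavidin beads, tether to anti-digoxigenin beads, confirm a single tether and introduce NTPs at about 5 pN.

If complexes chase in bulk but stall in the trap, try an oxygen scavenger. If you need an arbitrary starting sequence, assemble on an RNA:DNA scaffold and ligate handles instead.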